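A low estimate of genetic diversity is easily read as a uniform population. But if the analyst keeps only positions read successfully in nearly every genome, much variation vanishes, because variable positions fail most often. A filter applied evenly still distorts a result when passing it depends on the property being studied.

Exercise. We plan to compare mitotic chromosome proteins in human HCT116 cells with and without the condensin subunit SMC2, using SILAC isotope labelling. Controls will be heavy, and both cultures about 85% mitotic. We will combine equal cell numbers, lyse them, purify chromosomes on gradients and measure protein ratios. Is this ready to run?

Solution. The populations are matched before a step that only some material passes. Purification is a physical filter and the other is computational, but chromosomes correspond to genome positions, and those lacking condensin, which stiffens them, may be the ones that fail. All their proteins would then look depleted.

In chicken cells, condensin depletion costs about half the mutant chromosomes, probably through fragility, and normalizing to histones afterward may not rescue the ratios. In human cells this is a suspicion, so first compare purified DNA yield per mitotic cell in separate pilots. Lower mutant yield with unchanged nucleosome spacing would point to poor recovery.

The genome analyst can relax the filter, but we need our gradients, so we move the mixing instead. Unless yields are comparable, isolate the populations separately, pooling about three preparations each. Measure DNA with PicoGreen before adding SDS, and combine equal masses. Check that core histone ratios are near one, and only then normalize to histone H4.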